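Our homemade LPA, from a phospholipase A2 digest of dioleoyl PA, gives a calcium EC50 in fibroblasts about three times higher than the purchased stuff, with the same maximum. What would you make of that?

Most likely your stock contains less LPA than you think, since the digest should give the usual 1-oleoyl LPA, and the same maximum fits simple dilution. I'd consider these, in order:

1. The concentration is overestimated. Weighing counts salts, oleic acid and undigested PA, while theoretical yields ignore extraction losses. Bee venom PLA2 can also turn some LPA into monoolein, probably through contaminating phosphatase. Measure both stocks by phosphate assay, remembering that PA also counts.
2. The LPA isn't fully dissolved, because calcium carried over. Re-extract from acid into butanol, then dilute both stocks in 0.1% fatty acid free BSA.
3. The assay varies. Threefold between days is common, so compare them on one plate.

The quickest check is TLC of equal nominal amounts in chloroform/methanol/acetic acid/water (50:30:8:4), stained with primuline. Monoolein and oleic acid crowd near the front, so resolve them beside standards in hexane/ether/acetic acid (60:40:1). If your LPA is simply fainter, correct the concentration. If there are extra spots, purify the LPA band and requantify.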